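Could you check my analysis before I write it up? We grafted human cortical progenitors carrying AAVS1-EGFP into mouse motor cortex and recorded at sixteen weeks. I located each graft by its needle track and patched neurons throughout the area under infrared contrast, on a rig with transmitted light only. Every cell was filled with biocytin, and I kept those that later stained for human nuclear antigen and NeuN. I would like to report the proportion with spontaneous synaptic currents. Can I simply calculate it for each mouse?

Yes, you can. The worry with an EGFP line arises when green fluorescence decides which cells get recorded. The transgene can be silenced during neuronal differentiation, even at AAVS1, so a green sample may omit mature, well-connected neurons. You chose cells under transmitted light and established their origin by staining. A neuron that had lost EGFP was as likely to enter your dataset as one that had kept it, so no adjustment for reporter visibility is needed.

For each mouse, divide the number of confirmed human neurons with synaptic currents by the number of confirmed human neurons recorded. Apply the same recording duration, event threshold and access resistance limit throughout. Plot the individual mice, and give an overall estimate with a confidence interval that treats the animal as the experimental unit.

In the methods, describe how you chose and identified the cells. Call the outcome synaptic input without assigning it a source, since spontaneous currents can come from either mouse neurons or other grafted neurons.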